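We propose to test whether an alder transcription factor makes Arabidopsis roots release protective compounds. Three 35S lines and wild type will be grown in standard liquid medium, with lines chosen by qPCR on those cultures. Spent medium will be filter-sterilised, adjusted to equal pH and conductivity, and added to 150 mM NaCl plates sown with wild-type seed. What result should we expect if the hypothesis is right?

Review: Unequal saltiness of the spent media would be the usual objection, but matching conductivity deals with it.

Choosing lines without salt for a salt assay also looks risky, since stress can deplete a 35S transcript and mask its benefit. For that to happen, however, the cells carrying the transgene must experience the stress. Here only wild-type seeds do. The transgenic plants finish their contribution in the very cultures where expression is measured.

Select the lines as proposed. If they release enough of a stable protective compound, expect their media to give better germination than wild-type medium does, consistently across the three lines.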